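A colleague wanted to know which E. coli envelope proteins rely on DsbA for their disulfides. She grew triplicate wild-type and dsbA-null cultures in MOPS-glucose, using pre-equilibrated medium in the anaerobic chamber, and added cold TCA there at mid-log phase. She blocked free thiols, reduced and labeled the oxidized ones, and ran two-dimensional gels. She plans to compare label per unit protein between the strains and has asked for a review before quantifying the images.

The natural first move is to divide each spot's wild-type label-to-protein ratio by its mutant ratio, and here that is correct.

That comparison can mislead when cultures are aerated. Some substrates then gain disulfides without DsbA, probably through air oxidation, so the mutant looks nearly normal. Such experiments need both strains grown in completely filled, sealed tubes beside an aerated pair. Her cells, however, grew and were acid-quenched inside an anaerobic chamber. Oxygen was not available to conceal the defect, and repeating the work in filled tubes would add nothing.

She should proceed as planned. She can normalize label and stain to several cytoplasmic proteins, such as EF-Tu, GapA and GroEL, since total label itself depends on DsbA. Spots with reproducible differences of at least 1.5-fold are candidates, to be checked for envelope localization and conserved cysteine pairs. OmpA should lose label in the mutant, and missing spots may be degraded substrates. Her conclusions will apply to the anaerobic conditions she used.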